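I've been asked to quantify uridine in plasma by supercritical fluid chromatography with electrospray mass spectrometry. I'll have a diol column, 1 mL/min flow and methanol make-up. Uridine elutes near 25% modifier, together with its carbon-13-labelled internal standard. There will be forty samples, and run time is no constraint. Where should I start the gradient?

I'll be reporting a quotient, so could its bottom half vary independently of its top? In luciferase interaction screens, dividing by expression controls misranks protein pairs because background doesn't grow in proportion to them.

The danger with this instrument is a standard that emerges early, in mostly CO2, where the spray probably pulses. Its erratic area would scatter every result, and I'd want to start just a few points below the first analyte.

But I have no early peak to measure. Both compounds reach the source together in plenty of methanol, and share whatever the spray does. I'll use my ordinary 2% to 50% gradient and quantify from the area ratio.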